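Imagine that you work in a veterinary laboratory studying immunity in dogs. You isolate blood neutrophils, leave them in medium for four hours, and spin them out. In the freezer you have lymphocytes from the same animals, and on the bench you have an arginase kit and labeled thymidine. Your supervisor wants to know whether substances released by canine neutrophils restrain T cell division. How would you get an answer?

Most of you would assay the enzyme, test that one supernatant and report whichever effect appeared. But your choice of four hours may already have decided the answer.

Think of two clocks. With human neutrophils, the fast clock runs in minutes and releases a small factor that helps activated T cells divide. The slow clock runs in days, as arginase eats through the arginine. Medium harvested within a day can therefore boost division severalfold, with no inhibitor present, while suppression takes over at about two to three days. Both media can score highly for arginase, because the kit reports what the enzyme can do under ideal conditions.

The human evidence is thin, and species differ in neutrophil arginase, so for dogs you must find out whether either clock runs.

First, harvest at half an hour, 24, 48 and 72 hours, across 0.25 to 5 million neutrophils per milliliter. This is the step that matters most. Use 150 micromolar arginine and dialyzed serum, with a complete serum comparison in case the boost merely replaces a missing nutrient.

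Second, give each culture a twin containing the arginase inhibitor nor-NOHA at one millimolar from the outset. Add controls with inhibitor alone and with no arginine.

Third, measure arginine at harvest and after the T cells have grown, since they also use it.

Fourth, activate the T cells for 48 hours, pulse with thymidine for 16, and divide by the counts from that dog's activated cells in plain medium. Back up any increase with dye dilution.

Finally, compare the twins. The inhibited one shows how much stimulation is on offer, and the gap shows what arginase takes away. Challenge any suppression with a second inhibitor or 500 to 1,000 micromolar arginine. If both clocks are running, rescue should overshoot the control.

Then give your supervisor an answer with the conditioning time attached.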